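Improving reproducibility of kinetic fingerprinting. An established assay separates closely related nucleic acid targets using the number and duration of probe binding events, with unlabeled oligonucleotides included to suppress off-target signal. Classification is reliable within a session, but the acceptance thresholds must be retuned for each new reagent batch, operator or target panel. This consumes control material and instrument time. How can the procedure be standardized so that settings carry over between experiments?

I would run an internal kinetic reference in every sample and set thresholds relative to it. Use a synthetic target that binds the same probe, identified by a second color or its own spotted region, so that it experiences the same conditions.

Divide bound and unbound times by the reference medians, and express event counts relative to the reference over a fixed acquisition time. Bound times usually reveal changes in temperature and salt, while unbound times track active probe concentration. Train the classifier on these ratios across several batches and operators, then freeze it and validate on a batch it has never seen.

Normalization only corrects modest drift, so control the inputs too. Hold the sample within about 0.5 °C, fix the exposure and measured illumination, and detect events relative to local noise. Prepare probe and blockers as one large premix in single-use aliquots, because a shifted blocker ratio changes off-target signal in ways the reference can miss. At hundreds of nanomolar, blockers that share the probe's site may also shorten bound times, probably by displacing it. This doesn't happen in every assay, so titrate them from zero on each target and the reference, and set a concentration tolerance from both bound times and counts.

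Each session then needs only a reference check and one off-target control against preset limits. Compare new lots side by side with the old. A new panel still needs one calibration, since the kinetics depend on sequence.

If fixed ratios transfer poorly, fit the rates of each population per run and classify by likelihood at a fixed false-positive rate.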